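Dear student,

A protein built from six subunits can emerge from a sizing column just where four would be expected. Shape and dissociation affect its passage as well as mass, but if a crystal structure shows four, few people ask further.

Something similar happens when plasma containing a fat-linked oligonucleotide drug is separated by size. The drug appears alongside albumin, which gets named as its carrier. Without albumin the peak can stay put, possibly because scarcer proteins of that size bind it. In each case, a reading with several possible owners is awarded to the favourite.

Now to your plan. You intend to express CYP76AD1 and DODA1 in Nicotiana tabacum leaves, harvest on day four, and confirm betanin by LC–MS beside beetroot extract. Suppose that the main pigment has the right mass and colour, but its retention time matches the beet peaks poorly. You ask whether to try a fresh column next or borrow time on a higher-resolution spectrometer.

Mass and colour are as ambiguous for you as elution position is for those proteins, and betanin is your favourite. Your genes supply betanidin, while the plant determines where any glucose goes. Position 5 gives betanin and position 6 gives gomphrenin I. Both absorb near 538 nm and give m/z 551.15, so a better mass would merely strengthen a mistaken name. Unlike the sizing columns, however, yours could be revealing the difference.

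In N. benthamiana, the main betacyanin from these two genes appears to be gomphrenin I, probably because a host enzyme favours position 6. For tobacco this is only a suspicion. Test it by obtaining gomphrenin I from Gomphrena globosa flowers and running it beside betanin on your present column. Once they resolve, compare retention times and spike separate portions of extract with each. Accept the standard that makes your peak grow while remaining single.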